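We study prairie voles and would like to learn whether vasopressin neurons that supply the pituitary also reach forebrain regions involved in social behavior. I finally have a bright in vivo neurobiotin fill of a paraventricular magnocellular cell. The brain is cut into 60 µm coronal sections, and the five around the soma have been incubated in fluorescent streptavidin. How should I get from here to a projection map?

A forebrain projection could leave the cell independently, so following only the pituitary axon might give you a false negative. Rat vasopressin neurons can have several axon-like processes. That rests on limited light microscopy, and your tracing must establish whether it applies to this vole.

1. Photograph all fluorescence first, including vasopressin and vesicular glutamate transporter 2 (vGluT2) on candidate axons. Because streptavidin occupies the tracer in your five sections, give them biotinylated peroxidase alone at 1:100 overnight, then complete avidin-biotin complex for one hour, then diaminobenzidine. Otherwise keep handling uniform so that shrinkage matches.

2. Spend most of your effort on the inventory. At 100×, record everything leaving the soma and proximal dendrites, including in adjoining sections. Trace each process to its tip before naming it, even after you have found a convincing axon.

3. Sort what is not dendrite. Main axons, of which there may be two, are beaded and sweep laterally past the fornix before heading for the median eminence. Collaterals branch from them, sometimes close to the soma. Additional axon-like processes start independently and contain vGluT2, hold their diameter over long distances, or branch profusely into thin beaded strings. Short, finely beaded dendritic offshoots stay unclassified and get their own color.

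4. Screen every second section outward until label ends, then process the skipped ones. Be prepared to cover well over a millimeter. Include the ventricular margin toward the suprachiasmatic nucleus, the preoptic area, amygdala and lateral habenula.

5. If a fiber stops at the stria medullaris, fornix or internal capsule, look along that tract and in its targets. Leave the gap visible and call the connection inferred.

6. Verify ownership. Filled fibers form tubes, whereas endogenous biotin forms dots. Tracer can enter a touching neuron's process without revealing its soma, so photograph each origin through focus.

7. Report origins and branch points by class, both including and excluding ambiguous processes. Incomplete filling makes these minimums, and an empty target does not exclude a projection.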